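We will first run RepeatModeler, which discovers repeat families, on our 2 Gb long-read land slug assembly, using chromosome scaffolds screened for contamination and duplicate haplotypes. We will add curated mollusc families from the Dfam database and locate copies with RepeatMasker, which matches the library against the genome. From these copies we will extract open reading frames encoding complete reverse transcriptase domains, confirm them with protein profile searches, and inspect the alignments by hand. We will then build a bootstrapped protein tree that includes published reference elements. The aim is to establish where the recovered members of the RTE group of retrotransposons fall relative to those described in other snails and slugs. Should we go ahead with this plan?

Your repeat library determines which copies you see, so I would first consider whether it could skew the set. RepeatModeler samples the genome and can miss rare families or build fragmented consensuses, while Dfam's mollusc entries favour what is already known. However, RepeatMasker tolerates considerable divergence, and the two sources complement each other. A rare lineage might still escape, which would matter for a claim of absence or a complete census. You are only placing the members you recover, and that remains valid.

The library also passes its labels on to the copies, and a consensus can be chimeric or misclassified. That could mislead you if you built the tree from consensuses or trusted their names. You are instead extracting real genomic copies, confirming their domains and inspecting the alignments. A reverse transcriptase from another group might pass a profile search, but it should then fall outside the RTE references in your tree.

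Requiring an open reading frame with a complete domain selects for younger copies, because old ones accumulate stops and frameshifts, and these elements are often truncated at the 5′ end on insertion. That would distort an estimate of abundance or age. For placement it is helpful, since intact domains supply the most alignable positions. Protein comparison also reduces the saturation that troubles distant nucleotide comparisons, and the bootstraps will indicate where a few hundred residues cannot resolve a branch.

Finally, the assembly could contribute DNA from food or parasites, which matters because RTE elements can move horizontally and a contaminant could resemble such a transfer. Using screened chromosome scaffolds makes that unlikely, and long reads generally span elements of a few kilobases, anchoring them in slug sequence. True horizontal transfer could make the element tree disagree with the species tree, but it would still describe the relationships you are asking about.

I see nothing here that threatens your aim, and I am confident that the methods suit it. Yes, go ahead with the plan.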